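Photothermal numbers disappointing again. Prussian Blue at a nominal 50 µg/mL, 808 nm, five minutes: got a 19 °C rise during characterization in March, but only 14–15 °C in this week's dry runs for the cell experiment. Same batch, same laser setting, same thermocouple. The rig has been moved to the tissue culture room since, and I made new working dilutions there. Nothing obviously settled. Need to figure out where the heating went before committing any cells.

My best bet is that less light is reaching the sample since the move. The same setting doesn't guarantee the same irradiance, and with a diverging beam that overfills the sample, just 15% more distance would explain losing a quarter of the heating. An off-centre spot, dirty fibre tip, tight bend or plate lid could also do it. Next likeliest are the new dilutions, either from poorly mixed stock or from using PBS or medium if March's were in water. Near pH 7.4, Prussian Blue's band reversibly blue-shifts and weakens within seconds, so even intact particles absorb less at 808 nm. Real decomposition can follow over hours. Third is heat loss, since hood airflow, a metal surface or a different vessel or volume all change the rise.

The quickest check is the working dilution's absorbance at 808 nm against March's value, or against a fresh dilution in water from well-mixed stock. If it's down, I'll remake it in the same diluent and read immediately. Recovery points to a bad or degraded dilution. If it's still low, pH is the likely cause, and I'll set the dose using fresh dilutions in the cell medium. If the stock itself has faded or its peak has broadened, I'll sonicate briefly and check DLS before using it.

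If absorbance matches, I need a power meter at the sample position and a measurement of the spot diameter. With the laser off, I'll inspect, clean and reseat the fibre, then restore March's distance and centring. If the irradiance is right too, I'll repeat with the original vessel and volume, on an insulating support in still air, starting at room temperature. The thermocouple should sit at the same depth and outside the beam, as direct illumination could have inflated the March reading. A water blank will show that artefact in the current setup, and faster cooling than in March would point to heat loss.

If I can't recover 19 °C, I can still go ahead by adjusting power or concentration under the real cell conditions, with a medium-only control. Final temperature is what matters, and a 14 °C rise from 37 °C reaches 51 °C, whereas from room temperature it barely reaches body heat. Once it's right, I'll clamp the geometry and record the irradiance each session.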